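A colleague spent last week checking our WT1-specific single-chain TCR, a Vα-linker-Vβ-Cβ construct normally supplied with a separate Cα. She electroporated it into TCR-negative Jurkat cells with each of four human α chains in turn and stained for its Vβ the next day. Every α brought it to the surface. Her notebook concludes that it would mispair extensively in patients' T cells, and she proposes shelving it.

Almost any α chain will carry a three-domain construct to the surface when nothing competes for either partner. Her staining therefore cannot justify shelving it. That decision should depend on mispairing that remains with full-length β and the intended Cα present.

She should make a CDR3α point mutant that still expresses with Cα but no longer binds multimer. She should then coexpress it with the intact parental α, adding Cα and a nonparental β from another Vβ family. Multimer binding above the mutant-plus-Cα background would reveal true Vα replacement that withstands competition.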